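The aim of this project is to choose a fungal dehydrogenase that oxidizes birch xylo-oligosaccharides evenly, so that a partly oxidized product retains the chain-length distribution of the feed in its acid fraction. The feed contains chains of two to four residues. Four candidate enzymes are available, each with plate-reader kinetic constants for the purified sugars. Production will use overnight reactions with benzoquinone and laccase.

The conventional choice would be the candidate with the most uniform kcat/KM values, but short assays on isolated sugars can miss a preference that appears when they react together. Even matching individual time courses would not settle the matter. Support for a bias toward longer chains is narrow, so we will assume neither its direction nor its size.

Candidates will be ranked on triplicate equimolar mixtures under production conditions, with single sugars as controls. Both enzymes will be dosed per reducing end. A pilot will identify at least three sampling times during partial conversion, and each sugar and acid will be quantified chromatographically against its own standards.

The primary outcome will be S = ln(1 − fA)/ln(1 − fB), where f is the fraction oxidized, A is a longer chain and B is xylobiose. We will compare S with the efficiency ratio, carrying both uncertainties. Changing sugar-plus-acid totals will prompt a hydrolase check, and drift in S will prompt tests with added acids. The candidate whose values stay nearest one will advance to confirmation on the birch feed.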